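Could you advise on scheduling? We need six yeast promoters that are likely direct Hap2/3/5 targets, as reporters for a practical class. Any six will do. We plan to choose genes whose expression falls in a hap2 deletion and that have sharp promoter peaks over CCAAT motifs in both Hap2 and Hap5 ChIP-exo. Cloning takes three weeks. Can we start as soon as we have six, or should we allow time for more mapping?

Your two datasets both rely on crosslinking and antibody capture, and tests with a common weakness can agree in error. Fly geneticists meet this when RNA interference and somatic CRISPR both sicken animals, possibly through separate artifacts, although the targeted gene is dispensable.

For your complex, ChIP overlooks about a third of occupied sites, even with several subunits assayed. That misleads anyone who takes a missing peak to mean indirect regulation. You, however, will conclude nothing from missing peaks. Overlooked sites only shrink the pool you choose from, and you don't need a complete or representative set.

A promoter peak over a motif, together with dependence on the factor, is good grounds for calling a gene likely direct. Order primers once you have six, and keep your three-week schedule.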